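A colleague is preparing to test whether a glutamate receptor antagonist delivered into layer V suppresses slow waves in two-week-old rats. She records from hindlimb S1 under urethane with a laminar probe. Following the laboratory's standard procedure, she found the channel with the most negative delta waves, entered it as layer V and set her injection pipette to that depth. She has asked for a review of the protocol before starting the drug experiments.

Taking the largest negativity as layer V works in adults, but here it probably sends the drug into layer VI. At days 14–16, middle-layer synaptic currents are immature and a layer VI generator dominates. Waves reverse gradually around 750–900 µm, in layers IV–V, whereas adults reverse near 400 µm, in II–III. Any drug effect could thus be credited to the wrong layer. Scaling adult landmarks down will not help, because layer thickness is already adult-like.

She should establish the target as follows.

1. Begin with the expectation of positive waves near 200 µm, a minimum near the IV–V border at about 850 µm, and negative waves in layer VI around 1,500–1,600 µm. The outer figures are anatomical estimates.
2. Record several untreated pups of the same age across the full cortical depth, using a distant reference such as a neck wire.
3. Align the channels to the pia and calculate delta power as mean squared voltage at 0.5–3 Hz. Find the trough, verify that simultaneous waves have opposite signs across it, and report its median depth and spread.
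4. Mark the tracks and identify layer V in sections. Divide histological depths by √(section area after processing/area before), and set the pipette from these corrected depths. The reversal can serve as a guide only after this calibration.
5. Resolve unclear profiles with current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h² for depth z and spacing h. She should expect mainly deep sinks.

Baseline waves in layer V may be small, which is no reason to push the pipette deeper. Some pups also lack a distinct deep peak. Because the juvenile figures rest on few animals, she should verify each injection site histologically before attributing an effect to a layer.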